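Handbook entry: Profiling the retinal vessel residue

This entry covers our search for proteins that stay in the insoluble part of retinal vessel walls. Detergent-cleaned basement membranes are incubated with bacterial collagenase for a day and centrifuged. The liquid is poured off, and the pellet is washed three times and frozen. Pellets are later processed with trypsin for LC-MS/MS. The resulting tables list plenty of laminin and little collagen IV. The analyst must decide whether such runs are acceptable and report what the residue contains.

A hasty report would reject these runs for having too little collagen IV, using an expectation that belongs to a different preparation. When the complete collagenase and trypsin digest of retinal vascular membranes is analyzed, collagen IV should be among the strongest components. The likely reason is that its released NC1 domains remain available to trypsin. Dismissing a weak signal as an effect of collagenase would be a mistake there.

Here the liquid is poured off and the pellet is washed. Released NC1 domains leave along with the helical fragments, so the ordinary reading is correct: the treatment removed collagen IV. Process the residue as usual.

1. Record the sample as a washed, collagenase-insoluble fraction, because readers could otherwise mistake it for the whole membrane.
2. Resuspend, reduce and alkylate the pellet, then give it trypsin overnight. Opening disulfide bonds helps the enzyme reach its sites.
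3. Spin the digest and inspect it under a microscope, since undissolved material will be missing from the profile.
4. Desalt, measure the peptide and inject equal amounts in triplicate. The repeats show how much variation comes from the measurement.
5. Search with trypsin specificity and integrate peptide peaks. This suits the noncollagenous proteins that you are looking for.
6. Remove cellular proteins from the total, because their carryover is inconsistent. Express each remaining protein as 100 × its area / summed matrix area, and give family totals alongside individual chains.
7. Judge the run by replicate agreement, clean blanks and normal instrument performance. Do not require a minimum collagen IV share or a 2:1 ratio of α1 to α2, since trace signals give unstable ratios.
8. Accept runs that pass, and describe collagen IV as low in the residue. Draw no conclusion about its abundance in the original vessels, because the discarded fraction was never measured.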